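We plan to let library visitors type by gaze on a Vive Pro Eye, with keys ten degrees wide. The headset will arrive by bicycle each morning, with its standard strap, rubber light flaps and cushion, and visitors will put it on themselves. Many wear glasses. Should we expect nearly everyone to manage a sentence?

The obvious concern is accuracy, which worsens sharply in the periphery, but provided visitors can turn their heads towards each key, your keys dwarf the central error of a degree or so. More important is that untrained people will pull a snug device over something they already wear. Soft trim can buckle across a sensor that way, and the device then seems to reject the person.

With your visitors, frames will tend to tuck the bottom flaps against the lenses, hiding the infrared illuminators, sometimes with the keyboard still in full view. This will probably stop some from calibrating, and a chilled headset adds fog. As planned, you risk underestimating how many can type by gaze, though nobody knows by how much.

With help, glasses wearers generally do calibrate, although their less accurate, more scattered gaze may hit more wrong keys. Run the headset before opening until lenses and glasses stay clear in use. Have a helper fold the flaps down while guiding it over each visitor's frames, and after any failure, lift it off, check flaps and fog, and try again.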